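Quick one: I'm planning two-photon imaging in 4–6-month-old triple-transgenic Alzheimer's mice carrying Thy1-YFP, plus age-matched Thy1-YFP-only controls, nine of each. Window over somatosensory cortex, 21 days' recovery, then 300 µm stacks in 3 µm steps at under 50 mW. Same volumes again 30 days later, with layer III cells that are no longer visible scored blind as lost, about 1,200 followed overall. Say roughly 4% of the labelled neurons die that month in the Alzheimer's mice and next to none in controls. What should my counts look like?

Let's start with what we actually score, which is a fluorescent cell body vanishing. If the 1,200 cells split evenly, we have 600 per group, or about 67 per mouse. We then need to ask whether anything besides death could remove a cell from view.

Could a living neuron switch off its YFP? To matter, that would have to happen in a percent or two of cells within the month, and preferentially in the Alzheimer's mice. Thy1-YFP labelling is generally stable in adult neurons, and the protein is abundant and long-lived, so reduced expression should mostly give us a dimmer cell that we can still find. Disease-specific silencing isn't strictly excluded, but an isolated soma and its dendrites going completely dark among bright neighbours is much more likely to be death.

Next we take the light, anaesthetic, glass and cement. Two sessions at under 50 mW should cause little damage, and any bleached YFP is replaced over 30 days. Brief anaesthesia is unlikely to kill adult neurons at this rate, and three weeks lets most surgical inflammation settle. The window can cloud through dural thickening or bone regrowth, but that dims whole patches, so we score a loss only where neighbouring cells remain clear. Our 3 µm steps cut each soma several times, so none can hide between planes, although we should exclude cells at the stack edges in case alignment shifts.

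So we should see about 24 lost cells out of 600 in the Alzheimer's mice, with roughly 15 to 34 expected from counting variation alone. That is two or three per mouse, with the occasional animal showing none or as many as six. Controls should give zero, or perhaps one or two in total. The counts should fairly reflect the 4% death rate among labelled neurons.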